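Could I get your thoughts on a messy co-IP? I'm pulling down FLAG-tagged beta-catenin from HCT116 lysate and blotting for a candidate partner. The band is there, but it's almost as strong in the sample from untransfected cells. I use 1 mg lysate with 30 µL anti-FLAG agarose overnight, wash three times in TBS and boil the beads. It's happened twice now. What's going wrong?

Your candidate is most likely sticking to the resin, helped by the overnight incubation and detergent-free washes. Preclear with plain agarose, bind for 2 hours to 15 µL resin, and wash five times with 150 to 300 mM NaCl and 0.2% NP-40. Move the beads to a fresh tube and elute with 150 µg/mL 3xFLAG peptide, which leaves most background behind.

If the band is near 25 or 50 kDa, suspect antibody chains released by boiling instead. Boil some unused resin and blot it alongside: a band there confirms this, and peptide elution or a conformation-specific secondary should fix it.

Check that FLAG-beta-catenin itself is recovered well. If background persists, try magnetic beads or the reverse IP with an IgG control. For now, the interaction remains an open question.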